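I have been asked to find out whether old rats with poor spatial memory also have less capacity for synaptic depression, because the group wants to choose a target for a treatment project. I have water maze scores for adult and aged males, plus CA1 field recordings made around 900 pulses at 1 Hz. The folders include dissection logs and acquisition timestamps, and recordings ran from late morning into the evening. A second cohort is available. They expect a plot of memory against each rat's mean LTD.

The LTD a slice can express grows for hours after dissection, and it grows more slowly in aged tissue. Each rat's mean therefore partly reflects when its slices reached the rig. Old rats recorded early could supply both low LTD and poor maze scores, giving me a correlation that says little about capacity. Matching times would not cure that, since at four hours an old slice may show only half the adult response and still catch up later.

I need sound values for each animal before I touch the memory scores.

First, I will subtract dissection time from train onset for every slice. I will calculate percentage LTD as 100 × (1 − slope 30–40 minutes after the train / baseline slope).

Second, I will plot those values against elapsed hours for each age and test the age-by-time interaction, nesting slices within rats. I am looking for a stretch where both curves are flat. I expect about 5–7 hours, but that figure comes from a single laboratory. I must also check our conditions, since warmer recordings might shift it and equal calcium and magnesium can delay LTD.

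Third, I will average only plateau slices for each rat, checking that times are balanced across ages and maze performance. An animal recorded only early has no usable capacity estimate.

If coverage is poor, I will use the second cohort. Its slices will rest at least five hours at 28–30°C, with 2.5 mM calcium and 1.5 mM magnesium, and be recorded at 25–28°C. That allows about two per rig daily, and some must go to confirming blockade by 80 µM D-APV.

Finally, I will regress memory on plateau LTD, accounting for age. I will show the 3–5 hour relationship separately, because late recordings could hide something real and I cannot say which period better reflects the behaving rat.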